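Error bars omit the uncertainty of any choice held constant while they were calculated. Neuroscientists, for example, ask which layer of an artificial network best resembles a brain region's response to sound. The winner repeats across groups of listeners, yet changes with the comparison metric, because one metric reweights the network's features and another does not. More subjects cannot expose a dependence on method.

**Worked case.**

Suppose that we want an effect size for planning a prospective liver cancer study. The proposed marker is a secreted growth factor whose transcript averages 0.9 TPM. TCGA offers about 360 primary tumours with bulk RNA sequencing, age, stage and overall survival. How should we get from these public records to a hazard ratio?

Here too, several defensible methods stand between observation and estimate. Patients correspond to listeners, and the quantification pipeline to the metric. When reads are sparse, the rules for assigning them probably influence who ranks high. A lone hazard ratio could be larger or smaller than its alternative, leaving the new study sized with false confidence.

Limited evidence shows that standard quantifications of a weak gene can correlate at around 0.4 and yield different survival conclusions. Download both GDC STAR and legacy RSEM values, choosing the primary source in advance. Keep patients present in both, and calculate the correlations and the fraction on the same side of the median. Standardize each source within those patients, since their log units differ. Then fit identical Cox models, and report both per-standard-deviation estimates and their agreement in the study proposal.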